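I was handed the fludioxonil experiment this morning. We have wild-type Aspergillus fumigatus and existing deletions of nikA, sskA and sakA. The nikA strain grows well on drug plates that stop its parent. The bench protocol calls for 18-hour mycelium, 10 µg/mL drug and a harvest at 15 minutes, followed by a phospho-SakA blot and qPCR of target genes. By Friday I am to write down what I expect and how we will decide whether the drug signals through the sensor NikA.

Most people would run the protocol as written and predict no response in the resistant mutant. But resistance concerns days of growth, whereas I am measuring minutes of signaling, and excess drug can reach SakA without NikA. The concentration that inhibits wild-type growth by 90%, the IC90, is around 0.1 µg/mL. Our dose is therefore 10 / 0.1 = 100 times the IC90. There I should predict partial induction in the mutant, which, seen alone, would make NikA look less important than it is.

First, I will estimate our wild-type IC90 from radial growth and divide every dose by it. This gives only an approximate scale for liquid culture.

Second, I will treat parent and mutant with vehicle and about 1, 10 and 100 times the IC90. I expect the parent to respond to all three doses and the mutant only to the last.

Third, and most important, I will judge dependence at the lowest doses that clearly activate the parent, and state the range over which it holds.

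Fourth, I will give the sskA and sakA deletions the top dose. If both lose induction, the extra input probably enters at or above SskA, although its mechanism is unknown.

Fifth, I will read both phosphorylation and transcripts against each strain's vehicle control and against untreated wild type. The nikA mutant can have raised resting phosphorylation with normal resting transcripts, so a strong band need not mean induction.

Sixth, I will score growth separately, because downstream mutants can lose induction and remain sensitive.

Seventh, I will apply osmotic shock to check that a mutant unresponsive to drug still has a working pathway.

The hundredfold figure is thinly supported, and young cultures exposed briefly in another medium may need NikA even then. If we change age, medium or timing, I will titrate again.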